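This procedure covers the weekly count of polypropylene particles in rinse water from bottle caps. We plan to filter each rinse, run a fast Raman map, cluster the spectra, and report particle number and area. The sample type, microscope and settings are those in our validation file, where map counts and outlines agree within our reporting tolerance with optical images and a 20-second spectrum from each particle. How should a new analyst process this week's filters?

1. Confirm that the filters and settings match the validation file. Fast maps with clustering can miss particles and understate area, and with polylactide they can lose about half the count. Performance varies from one laboratory to another, so each system needs checking against optically located particles identified by long spectra. The file holds exactly that comparison for these rinses.

2. Prepare the filters at the usual loading and mount them flat. This keeps the samples like those on which the agreement rests.

3. Load the saved step size, exposure, laser power and clustering settings. Changing them to save time would call for a fresh comparison on a few uncrowded fields, as would a new polymer or microscope.

4. Run the map and take counts and outlines from the polypropylene clusters. Measuring every particle again individually would only repeat a check that this system has passed.

5. Cite the validation file with the results, so that readers can see their basis, and report this week's counts and areas from the maps as usual.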